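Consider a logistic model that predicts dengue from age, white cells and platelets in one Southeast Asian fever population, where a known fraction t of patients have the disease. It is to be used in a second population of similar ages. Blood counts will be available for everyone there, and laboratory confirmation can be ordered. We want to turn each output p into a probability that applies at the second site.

First obtain the second site's prevalence π from confirmed diagnoses, ideally for everyone being scored. The derivation shows why so much rests on that number.

Each patient either has dengue or does not, and then presents with measurements x. Let L(x) be how likely those measurements are among cases, divided by how likely they are among non-cases. For a calibrated model, Bayes' rule gives

logit(p) = ln L(x) + logit(t),

where logit(u) = ln[u/(1 − u)].

Suppose that only prevalence changes between sites, so L(x) stays the same. The new probability q then satisfies

logit(q) = ln L(x) + logit(π).

Subtracting the first equation from the second gives

logit(q) = logit(p) + logit(π) − logit(t).

Any error in logit(π) therefore passes in full to every patient's log-odds.

It is tempting to get π without diagnoses by guessing a value, computing every q, taking their mean as the next guess, and repeating. This is expectation-maximisation. In these transfers it typically lands about a fifth above the true value, so a real 30% would read as about 36%, and individual errors can be much larger. The reason has not been established. Averaging the original p values has little bias overall, but can be far out at any one site.

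If you cannot confirm everyone, first try testing consecutive eligible patients irrespective of score. A counted proportion has variance π(1 − π)/n, so a 95% margin d requires n = 3.84π(1 − π)/d², or about 400 patients for ±5 percentage points.

With the true prevalence, the shift improves fit about seven times in ten. To see whether it helps here, take at least 100 consecutive confirmed patients and cross-validate, estimating π without those held out. Compare calibration and deviance (−2 × log-likelihood) for p and q. Adopt q only if deviance falls, and if miscalibration persists, first try refitting the intercept and slope on logit(p).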